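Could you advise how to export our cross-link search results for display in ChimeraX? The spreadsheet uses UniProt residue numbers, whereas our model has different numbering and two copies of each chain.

I would convert the spreadsheet into a ChimeraX pseudobond file with a short script, translating the residue numbers and resolving the chain copies along the way.

1. Export a CSV of unique residue pairs, filtered at your chosen FDR (typically 1 to 5%), with both accessions, positions and the score. Remove decoys and monolinks, and check that positions refer to proteins rather than peptides.

2. Align each searched sequence to its model chains and build a lookup table. A fixed offset works only if the numbering difference is constant. For deposited structures, SIFTS provides the mapping.

3. Check that mapped residues have the expected identity, usually lysine for DSS or BS3. List links involving unmodelled residues separately.

4. Expand each link into all chain combinations. If one protein is A and B and its partner is C and D, measure the alpha carbon distances for AC, AD, BC and BD. Display the shortest, but retain all four in your spreadsheet. Links joining a residue to itself, or overlapping peptides, must run between copies.

5. Write a plain text file called links.pb with one pair per line, such as `/A:45@CA /C:112@CA blue`. For DSS or BS3, colour distances above about 30 Å red.

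6. Open only your model, then run `open links.pb`. With several structures open, include model numbers, as in `#1/A:45@CA`. Check a few links by hand, including some near the chain ends, to catch numbering errors.

If you prefer to avoid scripting, try XMAS from the ChimeraX Toolshed. It reads several search engines' outputs and maps peptides by sequence, sidestepping the numbering problem. For simple offsets, you can also use `renumber` on a copy of the model.

State in the figure legend that you displayed the shortest assignment, since the data usually cannot identify which copies were linked.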